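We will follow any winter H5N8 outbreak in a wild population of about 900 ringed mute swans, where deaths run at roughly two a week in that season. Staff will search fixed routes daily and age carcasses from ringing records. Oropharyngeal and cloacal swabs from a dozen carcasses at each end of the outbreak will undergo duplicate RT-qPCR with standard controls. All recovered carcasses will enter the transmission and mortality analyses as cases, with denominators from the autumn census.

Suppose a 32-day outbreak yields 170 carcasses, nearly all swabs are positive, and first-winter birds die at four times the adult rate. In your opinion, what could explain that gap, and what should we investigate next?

My first question is whether the untested carcasses really are influenza cases. At two deaths a week, I'd expect about nine ordinary deaths in 32 days, or 5% of the 170. Even double that is small, and the nearly uniform positive swabs support the attribution. Could those deaths create the age gap? If, for illustration, a fifth of the flock were first-winter birds, a fourfold rate would mean 85 deaths in each age group. Taking all nine from the young birds only lowers the ratio to about 3.6, so I can set that aside.

I also wonder about the denominators and carcass recovery. To erase the gap, though, roughly three quarters of the adults would have to have left since autumn, or their carcasses be four times harder to find. Neither seems likely with large, ringed birds and daily searches.

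That leaves me with young birds either catching the virus more often or dying more often once infected. With nearly a fifth of the flock dead in a month on shared water, I suspect exposure was widespread. Adults have had years to meet low-pathogenicity influenza viruses, and cross-reactive immunity could protect them from death without preventing infection. Poorer condition, parasites or different feeding and flocking habits in young birds could add to that.

I'd read the gap as real, with acquired immunity in adults the likeliest explanation. I would next test any archived pre-outbreak sera by age for influenza A, H5 and N8 antibodies, including neutralization of the outbreak strain, and link the results to survival through ring numbers. I'd also swab and bleed survivors, since carcasses alone cannot separate infection risk from fatality. Viral RNA or rising titres in many healthy adults would indicate protection against disease, whereas little sign of adult infection would point towards lower exposure or resistance to infection. Necropsies and body weights would test the contribution of condition.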